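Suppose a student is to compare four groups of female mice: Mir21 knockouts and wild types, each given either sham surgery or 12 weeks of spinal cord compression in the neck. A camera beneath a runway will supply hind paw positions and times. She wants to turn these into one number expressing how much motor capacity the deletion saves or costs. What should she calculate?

The usual calculation subtracts wild-type stride from knockout stride, which assumes that a shorter stride means less capacity. In female mice compressed at the neck for 12 weeks, that assumption fails: Mir21 knockouts stride shorter but swim faster and remain longer on a rotating rod.

Consider how the number arises. Stride length equals speed divided by stride frequency, so first compare at matched speed.

Next, a genotype could walk differently without injury. Remove that contribution by calculating:

D = (injured knockout − sham knockout) − (injured wild type − sham wild type).

A stride gap shared equally by shams gives D = 0 and is a baseline trait.

Even a negative D describes only how the mice walk. These knockouts have heightened sensory responses, and protecting sore paws could conceivably shorten their steps. Measure sensitivity by counting withdrawals to ten touches per paw with a 0.4 g filament, after an hour's acclimatization.

No subtraction turns walking style into capacity, so a performance measurement is essential. Calculate distance over time for continuous, wall-free swims at 25–30°C in all four groups. Report stride and swim speed individually, and drop the single number.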